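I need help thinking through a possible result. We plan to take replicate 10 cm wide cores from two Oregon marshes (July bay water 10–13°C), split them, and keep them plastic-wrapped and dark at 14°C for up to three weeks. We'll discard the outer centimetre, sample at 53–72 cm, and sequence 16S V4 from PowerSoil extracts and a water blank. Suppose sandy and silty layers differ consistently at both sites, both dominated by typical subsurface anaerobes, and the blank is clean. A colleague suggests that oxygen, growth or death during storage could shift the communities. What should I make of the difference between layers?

I'd start with what storage would have to do. To create this pattern, it would need to push initially similar communities apart according to texture, deep inside the cores, at both marshes. That is conceivable, since sand drains and admits air more readily than silt.

Oxygen, though, typically penetrates only millimetres into wet, reduced sediment, and I'm discarding a centimetre of wrapped material, which should include the split face. If air had reached far enough into the sand to reshape its community, I'd expect conspicuous growth of sulfur oxidisers or fast-growing aerobic heterotrophs. Dominance by typical subsurface anaerobes in both layers argues against that.

Could anaerobes themselves grow or die enough to matter? At 14°C the cores are close to the bay temperature and probably to that of the buried sediment, and they receive no light or fresh food. Communities at 53–72 cm generally turn over slowly, and recently dead cells often still contribute DNA. I can imagine a few responsive taxa shifting in three weeks, but hardly enough to manufacture a consistent contrast between layers. The clean blank makes reagent contamination unlikely too, although it says nothing about storage.

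So I'd read the difference as a real feature of the marshes, present at collection. I'd attribute it to the layers as a whole, since grain size travels with organic content, porewater chemistry and depositional history. I'd report the storage times and go lightly on small differences in rare or oxygen-responsive taxa, but keep the plan and the main conclusion.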